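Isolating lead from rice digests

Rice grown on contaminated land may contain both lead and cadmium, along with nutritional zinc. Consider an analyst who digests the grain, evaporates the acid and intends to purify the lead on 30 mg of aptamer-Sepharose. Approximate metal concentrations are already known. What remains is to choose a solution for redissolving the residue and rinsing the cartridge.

Use 5 mM magnesium chloride (1.02 g/L of the hexahydrate) at pH 6.0 for both purposes. A nearly salt-free solution seems attractive because nothing competes with lead, but it leaves the DNA backbone and support free to collect cadmium and other divalent ions. Magnesium chloride suppresses this indiscriminate retention.

1. Pass 5 mL of medium through the bed at 4 °C.
2. Confirm the sample's pH and apply 1 mL, equally cold.
3. Rinse with 5 mL of cold medium. Do not economise here.
4. Release lead at room temperature with three seven-minute soaks in 250 µL of 1 mM EDTA, pH 6.0.

Validate against a poly-T sorbent, assaying all metals in all fractions. Percentage recovery is 100 × concentration × fraction volume / mass loaded. With standards, about four fifths of the lead should reach the aptamer eluate, against a tenth for poly-T, while most cadmium and zinc leave earlier. Copper is not removed. Performance in grain is not established, so repeat the check with spiked digest.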